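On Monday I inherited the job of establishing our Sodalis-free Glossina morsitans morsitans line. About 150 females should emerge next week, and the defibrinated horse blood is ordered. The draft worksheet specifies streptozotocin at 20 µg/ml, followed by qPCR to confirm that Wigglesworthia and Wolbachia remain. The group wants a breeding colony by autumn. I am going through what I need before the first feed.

The concentration has to change. At 2.5–20 µg/ml, ovaries degenerate despite normal Wigglesworthia, so my 150 females would leave at most one larva apiece while their qPCR looked reassuring. I will use 0.5 µg/ml, or 50 µg per 100 ml of blood, at every feed from emergence onward. That should keep them reproducing and still give young without Sodalis. Because the evidence covers just one colony, I will check births per surviving female against an untreated cage through cycle two at least, save every pupa and pick founders by screening offspring.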